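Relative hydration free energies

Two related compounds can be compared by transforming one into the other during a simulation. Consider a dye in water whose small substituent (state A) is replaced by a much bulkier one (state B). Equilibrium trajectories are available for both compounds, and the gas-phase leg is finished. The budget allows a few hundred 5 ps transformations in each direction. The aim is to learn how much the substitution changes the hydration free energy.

Linear coupling leaves water inside the growing group and expels it late, wasting work. Keep soft-core interactions, but switch with enveloping distribution sampling:

U = −(kT/s) ln[(1−λ)exp(−sU_A/kT) + λexp(−s(U_B−E)/kT)].

Measure the mean μ and standard deviation σ of U_B−U_A in each end state. Set E = (1−λ)μ_A + λμ_B and start with s = −10kT/(|μ_A−μ_B| + 2σ_A + 2σ_B). Negative s pulls the energy difference toward this moving target, opening the cavity earlier. Include the changing offset in the work, and add μ_B to the Bennett estimate. Evidence comes mainly from whole-solute hydration, so compare dissipation with a linear pilot.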